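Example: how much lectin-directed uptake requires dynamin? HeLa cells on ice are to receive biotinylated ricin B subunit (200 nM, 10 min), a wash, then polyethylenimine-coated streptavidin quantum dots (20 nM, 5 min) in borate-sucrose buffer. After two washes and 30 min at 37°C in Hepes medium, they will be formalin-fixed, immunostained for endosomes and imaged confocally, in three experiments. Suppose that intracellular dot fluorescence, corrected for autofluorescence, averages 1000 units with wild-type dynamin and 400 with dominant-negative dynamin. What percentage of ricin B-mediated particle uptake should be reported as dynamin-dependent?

We can calculate (1000 − 400)/1000 = 60%, but that describes ricin B only if the dots depend on it for attachment.

Let's compare their two ways of binding. Streptavidin can find perhaps a million to ten million bound lectins per cell. Polyethylenimine, however, is strongly cationic and can grip abundant heparan sulfate and sialic acids through many contacts at once. Low-salt borate-sucrose buffer does little to screen that attraction. At 20 nM we supply about 10¹³ dots per mL, or roughly ten million per cell for a million cells in that volume, so neither route is starved. Ice stops internalization but allows adsorption, and two washes are unlikely to remove multivalently bound dots. Thirty warm minutes then lets both populations enter endosomes.

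This background could easily rival the lectin signal, and autofluorescence correction leaves it in. If lectin-free uptake were 500 with wild-type dynamin and 100 with the mutant, the specific dependence would be 40%. With 500 and 300, it would be 80%.

We therefore cannot report a ricin B-specific percentage, only that total dot uptake fell by 60%. We need dots without ricin B in both dynamin conditions, supported by lactose competition, and should subtract each background before taking the ratio. If that background is large, we should switch to near-neutral PEG-coated streptavidin dots.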